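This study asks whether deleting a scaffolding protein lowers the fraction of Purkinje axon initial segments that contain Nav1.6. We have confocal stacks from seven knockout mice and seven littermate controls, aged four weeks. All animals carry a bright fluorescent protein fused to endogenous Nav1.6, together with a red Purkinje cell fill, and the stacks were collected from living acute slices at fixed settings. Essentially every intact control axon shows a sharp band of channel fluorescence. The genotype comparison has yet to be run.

Data of this kind arise when an observer finds an axon by one signal and judges whether a second signal is present in its initial segment. What a negative call means depends on how that second signal is produced.

When it comes from immunostaining, paraformaldehyde or a weak antibody can hide channel that is present, sometimes more in one genotype. An apparent deficit then needs confirmation with glyoxal fixation and a better antibody. Here the channel carries its own fluorophore and the tissue was alive. There was no fixative to mask an epitope and no antibody to bind poorly, and detection in controls is essentially complete. We will therefore analyze the existing images by ordinary blind counting.

1. A colleague will replace file names with codes that conceal genotype.
2. Using only the red fill, the scorer will select Purkinje axons that can be followed from the soma through the initial segment. Cut axons and swollen cells will be excluded, and the same depth range will be used throughout.
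3. Each selected segment will be called positive or negative against a single threshold relative to local background, fixed before decoding.
4. A second scorer will repeat a random subset so that agreement can be reported.
5. Each mouse will contribute one value, calculated as 100 × positive segments / segments examined.
6. We will plot all fourteen values, compare genotypes with a two-sided permutation test at the animal level, and report the difference with a 95% confidence interval.

A lower value in knockouts will be reported as a smaller fraction of initial segments with detectable tagged Nav1.6. Similar values will be reported as no detected difference in that fraction. Neither outcome measures sodium current, which would require electrophysiology.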